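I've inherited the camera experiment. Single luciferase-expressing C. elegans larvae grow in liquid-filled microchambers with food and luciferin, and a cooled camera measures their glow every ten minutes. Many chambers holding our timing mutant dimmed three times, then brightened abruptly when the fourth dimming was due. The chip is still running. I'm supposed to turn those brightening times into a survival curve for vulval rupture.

I can't enter these as deaths yet. Brightening that replaces a molting dip can mean the pharyngeal cuticle failed to shed, whichever detector collects the light. That link rests on limited microscopy, so I need to see this strain myself. I'll stop the run, retrieve worms by chamber number, including mutants with ordinary traces, and use differential interference contrast optics. Old cuticle tethered at the mouth means failed shedding, while tissue pushed through the vulva means rupture. Our stock plates can't settle it, since the defect may appear only in liquid.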